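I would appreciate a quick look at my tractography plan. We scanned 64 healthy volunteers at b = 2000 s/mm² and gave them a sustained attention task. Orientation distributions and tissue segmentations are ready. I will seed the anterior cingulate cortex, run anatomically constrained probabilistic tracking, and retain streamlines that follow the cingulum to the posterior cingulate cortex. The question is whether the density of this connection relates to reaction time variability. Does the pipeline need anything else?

Your plan can go ahead with unmodified orientation distributions.

Tracking from the anterior cingulate runs into trouble when the target is the insula or ventrolateral prefrontal cortex. Those fibers must travel sideways across large anterior–posterior bundles, which dominate the distributions and divert the streamlines. In that situation, dividing each direction's amplitude by its across-participant standard deviation within the crossing region can recover the weaker route.

Your target is the posterior cingulate, reached along the cingulum. That is one of the dominant bundles, so the strongest local orientation already points where your fibers go. Reweighting would have nothing to rescue and could draw streamlines away from your tract.

Check the registration of the segmentations to the diffusion images, then use the same seeding and tracking settings for everyone. Inspect the results to confirm that they arch above the corpus callosum, and exclude streamlines that cross the midline. Calculate density in the same way for each volunteer, and regress reaction time variability on it with age and head motion as covariates.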